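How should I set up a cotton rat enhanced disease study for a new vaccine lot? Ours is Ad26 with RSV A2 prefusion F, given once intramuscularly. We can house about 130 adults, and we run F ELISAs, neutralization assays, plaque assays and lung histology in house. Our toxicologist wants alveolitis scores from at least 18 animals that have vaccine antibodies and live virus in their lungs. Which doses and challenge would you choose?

Getting those 18 depends on two choices made together: a subgroup B challenge and a barely immunizing dose. With A2, seroconversion almost guarantees lung protection. Going up to 10⁶ pfu won't overcome that, and it tends to worsen alveolitis regardless of vaccination. A B strain won't help at 10⁶ viral particles or more either, because the vaccine cross-protects.

1. Plan on 10⁵ pfu of RSV B Wash 18537 at week seven, with necropsy five days afterward.

2. Aim for 2×10⁵ to 6×10⁵ particles, leaning low. Expect at best around half the animals to qualify, and fewer toward the top.

3. Try your lot first at two- to threefold spacing, since that window is based on just one vaccine and strain pairing. Pick the dose where about three in four seroconvert, and note the fraction with both antibodies and lung plaques.

4. Divide 18 by that fraction. If it were 0.4, you would need 45 animals, plus spares.

5. Reserve space for mock, prior-infection and formalin-inactivated vaccine controls. Include a protective dose too, because protein vaccines can enhance pathology without recoverable virus.

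6. Call an animal seropositive if either prechallenge antibody assay is positive. Sort vaccinees into infected nonresponders, infected responders and protected responders.

7. Establish that the formalin group has significantly more alveolitis than both negative controls, then test each category against all three. Infected responders may sit slightly above the negatives while well below the formalin group, and pooling could hide that.

If someone insists on A2, add lung RT-qPCR for NS1, normalized to beta-actin. Set the cutoff at the mock-challenged geometric mean plus ten standard deviations, and see whether the signal follows nasal titers. List those results separately, since RNA doesn't establish live virus.

Even a clean outcome in these rats cannot guarantee safety in infants.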